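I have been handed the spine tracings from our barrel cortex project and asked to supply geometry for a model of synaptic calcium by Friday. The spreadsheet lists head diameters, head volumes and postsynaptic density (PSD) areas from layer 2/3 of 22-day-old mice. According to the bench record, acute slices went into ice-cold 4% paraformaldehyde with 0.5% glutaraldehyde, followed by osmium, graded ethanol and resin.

Immersion in aldehydes followed by graded ethanol is what catches my eye. That sequence can leave heads about a fifth narrower than in high-pressure-frozen tissue, with PSDs unaffected. If I pass along the raw sheet, calcium concentration changes could come out around 80% too high. If I enlarge every column, conductances based on PSD area will be about 50% too high.

I therefore need separate entries: diameter × 1.22, volume × 1.81 and PSD area × 1. A head of 0.050 µm³ becomes about 0.091 µm³ and keeps its synapse as traced. I will note that these factors do not cover necks.

Our preparation suits those starting values, but the evidence is slim and not every lab sees the effect. I will request tissue split between our protocol and freezing, with about 300 profiles each. Then I can fit the head area multiplier by minimum χ², take its square root for diameters, check both tails and compare PSD lengths separately. For Friday, I will send raw and corrected geometry so we can run both.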